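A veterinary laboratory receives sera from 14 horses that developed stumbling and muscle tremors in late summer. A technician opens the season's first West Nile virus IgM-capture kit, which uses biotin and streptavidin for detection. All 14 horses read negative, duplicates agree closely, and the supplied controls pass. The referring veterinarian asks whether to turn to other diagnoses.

**1. Most people would first repeat the plate. Would that settle it?**

No. Failed antigen or detection antibody would produce the same negatives again. The controls could also pass again, because some are biotinylated IgM, which links the capture antibody directly to streptavidin-enzyme and needs neither reagent.

**2. What would make the negatives acceptable?**

Retest with independently confirmed West Nile IgM-positive horse serum and negative horse serum in the same run. Choose a weak but dependable positive, since a strong one can conceal partial failure. If it does not read positive, reject the run and refer the samples to a reference laboratory. Meanwhile, West Nile remains a possible diagnosis. Even a sound run can miss a horse bled before IgM developed.

**3. How could the technician tell whether this kit's controls skip those reagents?**

She should ask what they contain, or test them with and without antigen and detection antibody. Colour in both conditions demonstrates the shortcut. It is known from one product, so she cannot assume either answer for this kit.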